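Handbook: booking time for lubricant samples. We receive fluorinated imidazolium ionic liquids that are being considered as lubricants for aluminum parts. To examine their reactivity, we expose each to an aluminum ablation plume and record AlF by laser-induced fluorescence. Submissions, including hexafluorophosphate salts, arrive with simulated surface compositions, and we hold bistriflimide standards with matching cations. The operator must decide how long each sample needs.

1. Sort samples by anion, because its chemistry can shift AlF yield over tenfold at similar fluorine exposure.
2. Pilot each untested anion, including hexafluorophosphate, at high fluence. Its signal could fall more than tenfold below the exposure prediction, or exceed it.
3. Alternate with the matching standard at identical fluence, since fluence also affects yield. Divide the integrated sample signal by the standard's to obtain r.
4. Book the standard's time multiplied by 1/r if signal shot noise dominates, or 1/r² if background dominates. This gives equal signal-to-noise.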